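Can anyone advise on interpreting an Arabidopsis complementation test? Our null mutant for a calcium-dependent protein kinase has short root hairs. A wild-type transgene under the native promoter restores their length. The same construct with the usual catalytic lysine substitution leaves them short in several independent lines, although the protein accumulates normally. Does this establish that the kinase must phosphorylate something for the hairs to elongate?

**Best answer:** Make a version that is inactive for a different reason, starting with a single calcium-contacting residue in an EF hand. Your lysine substitution could alter the kinase's shape or its binding to partners. Every independent line carries that same protein, so agreement among lines cannot resolve this, and neither can normal accumulation.

Assay candidates for kinase activity across calcium concentrations. These proteins have several EF hands, and one substitution may leave substantial activity. If none is inactive, rely on domain deletion or a selective inhibitor, if available. In either case, include a construct lacking the kinase domain with its interaction regions whole.

Transform the null, choose lines with matched protein levels, and list activity beside hair length for every variant.

A single verified inactive variant that restores long hairs outweighs the failing lysine mutant and argues that phosphorylation is dispensable. Check it for residual activity, remembering that rescue without the kinase domain would be stronger evidence. If all fail, a requirement is likelier, though unproven. Your present result leaves it unresolved.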